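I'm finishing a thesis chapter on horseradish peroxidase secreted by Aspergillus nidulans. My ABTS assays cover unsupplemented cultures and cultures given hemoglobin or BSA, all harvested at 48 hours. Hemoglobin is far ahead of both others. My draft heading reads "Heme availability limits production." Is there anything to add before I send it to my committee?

Your heading needs better controls. BSA can badly underestimate what protein alone achieves. In Aspergillus niger, including ΔprtT strains, heme-free soy and milk can equal hemoglobin's effect on manganese peroxidase even when hemin fails.

Reports conflict, so test your own fungus. Add autoclaved soy protein (5 g/L) and skim milk (7.5 g/L) treatments, and try fresh hemin with and without protein. Divide each protein's gain over unsupplemented cultures by hemoglobin's gain, matching day and protein dose. A value near one makes added heme unnecessary. Keep your heading only if hemin raises activity.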